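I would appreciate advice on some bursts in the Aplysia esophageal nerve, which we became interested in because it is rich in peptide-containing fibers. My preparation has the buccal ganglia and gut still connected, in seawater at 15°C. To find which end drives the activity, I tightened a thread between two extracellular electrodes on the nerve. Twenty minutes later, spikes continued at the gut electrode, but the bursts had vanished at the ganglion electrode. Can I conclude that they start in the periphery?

Yes, provided that the quiet electrode still works. The deciding detail is that you measured action potentials, which stop crossing a tight knot as soon as the axons are crushed.

An early reading misleads when the measurement is peptide immunostaining. Stored peptide lingers in severed axons, so that experiment calls for three days of survival before looking for a pale segment. Conduction block involves no such delay, and you can finish today.

First, stimulate the nerve on the ganglion side and confirm that the electrode there records an evoked response. Next, check that this response fails to cross the knot. Then inspect your recordings from before the tie, where matching spikes should reach the gut electrode first. Repeat in further preparations, leaving the opposite nerve intact to reveal any general rundown.

If these checks hold, report that the bursts arise on the gut side and travel toward the ganglion. This locates where the spikes begin. It does not establish where the cell bodies lie or which peptide they contain.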